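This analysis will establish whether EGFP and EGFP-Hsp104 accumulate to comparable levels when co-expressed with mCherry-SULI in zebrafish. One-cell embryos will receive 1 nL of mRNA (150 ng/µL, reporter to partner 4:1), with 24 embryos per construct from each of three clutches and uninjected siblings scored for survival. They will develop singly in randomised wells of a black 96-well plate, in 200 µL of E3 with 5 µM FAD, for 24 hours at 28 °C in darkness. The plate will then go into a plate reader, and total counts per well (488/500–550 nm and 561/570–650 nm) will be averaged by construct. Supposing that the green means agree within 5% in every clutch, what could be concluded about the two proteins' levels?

A plate reader collects light from the medium as well as the embryo. E3 salts and black plastic contribute little, and yolk adds some autofluorescence. FAD, however, absorbs at 488 nm and emits near 525 nm, squarely within the green window.

Each well contains 1 nmol of FAD. Allowing for its weak absorption and low quantum yield, it is roughly 200 times dimmer per molecule than EGFP, making it equivalent to about 5 pmol of EGFP. An embryo of roughly 0.2 µL containing a generous 1 µM EGFP holds only 0.2 pmol. The medium could therefore outshine it some 25-fold, depending on the optics. At that ratio, even complete absence of one protein would change the total by only about 4%. Randomisation cannot remove this shared background, and the red channel does not measure either green protein.

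Agreement within 5% would therefore not establish comparable levels, because it would mainly reflect equal amounts of FAD. The embryos should be washed into FAD-free E3 and preferably imaged individually, subtracting the signal of identically treated uninjected siblings and confirming that expression clearly exceeds it. An anti-GFP immunoblot would also compare levels and show whether the fusion is intact.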